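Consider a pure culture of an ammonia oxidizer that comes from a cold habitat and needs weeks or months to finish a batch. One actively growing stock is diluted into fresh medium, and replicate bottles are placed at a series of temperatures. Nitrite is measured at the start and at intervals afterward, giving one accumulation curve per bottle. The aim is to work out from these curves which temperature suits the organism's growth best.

Nitrite tracks biomass, so during exponential growth N = N₀exp(μt), and ln(N) against time has slope μ.

An inoculum fraction f permits log2(1/f) doublings, only 2.3 at 20%. A decline unfolding over more generations therefore escapes the first batch and can continue past the second.

Hence, measure μ over at least three passages, holding dilution and transfer nitrite constant. Discard temperatures where μ keeps falling against a maintenance-temperature control. The largest stable μ marks the optimum. How commonly strains decline is unknown, so this comparison tests yours.

Finally, batch duration is ln(1/f)/μ. Cold makes μ tiny, so budget about a year.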